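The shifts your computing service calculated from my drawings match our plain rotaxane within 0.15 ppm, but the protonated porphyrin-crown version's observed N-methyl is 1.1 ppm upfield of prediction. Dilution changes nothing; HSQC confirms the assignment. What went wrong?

Most likely the calculation used a geometry that misses the N-methyl sitting over the porphyrin face. A drawing doesn't specify folding or ring position, and the porphyrin ring current can easily supply 1.1 ppm of shielding. If yours is an ammonium/N-methyltriazolium shuttle, electrostatics and π-stacking probably fold the vacant triazolium towards the porphyrin while the crown stays on the ammonium. Your plain rotaxane wouldn't expose that weakness, and your checks argue against aggregation and misassignment. I can't see the calculated geometry here, so request the coordinates and check where that methyl sits.

1. A folded conformer or different ring position was probably missed. Run repeated conformer searches, for example with CREST, starting from each plausible station. Reoptimise structures within about 3 kcal/mol, plus representative half-open and open ones, using dispersion-corrected DFT and your NMR solvent. Rank by free energy, since thermal and solvation terms can reorder them, then Boltzmann-average the GIAO shifts. If the original prediction was empirical or fragment-based, it would largely miss this through-space effect anyway.
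2. The proton may be somewhere other than where you drew it. An amine N-methyl calculated as protonated but actually neutral can appear roughly 0.5 to 1 ppm upfield of prediction. A free-base porphyrin can also take up acid, usually turning green with a red-shifted Soret band. Follow an acid titration by NMR and UV-visible spectroscopy, then calculate the species you find.
3. The counterion may have been omitted. Tight ion pairs can survive dilution in chloroform and alter the preferred shape, although this alone is less likely to give 1.1 ppm. Try a more polar solvent or another anion, and include the anion explicitly if the signal moves substantially.

Start with the data you already have by mapping the errors for all the other protons. Upfield errors on groups near the methyl in space suggest ring current, while errors concentrated around the nitrogen suggest protonation. For a triazolium methyl, deprotonate both rotaxanes. Expect it to move upfield in the plain one but downfield in the porphyrin version, probably because shuttling loosens the fold. Then run a ROESY on the protonated form with 200 to 300 ms mixing, looking for methyl contacts to the porphyrin or its aryl groups.

Missing cross-peaks won't exclude folding, since a strongly shielded minor conformer can shift the average this far. In that case, cool the sample. Further upfield movement would support a folding equilibrium.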